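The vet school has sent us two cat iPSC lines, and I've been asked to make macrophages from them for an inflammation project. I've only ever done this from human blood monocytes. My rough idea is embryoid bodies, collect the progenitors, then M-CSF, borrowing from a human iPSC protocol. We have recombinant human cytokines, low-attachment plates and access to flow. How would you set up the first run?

Your plan is sensible, and I'd run it as a small pilot with both lines. These are human conditions, so expect to adjust the timing for cat.

1. Expand the lines in the vet school's own medium, bank them and check for mycoplasma. Ask whether the reprogramming factors are silenced or doxycycline-dependent, since continued expression can block differentiation.
2. Seed 10,000 cells per well in round-bottom, low-attachment 96-well plates and spin at 100 g for three minutes. Use their base medium without LIF or doxycycline, adding 50 ng/mL BMP4, 50 ng/mL VEGF and 20 ng/mL SCF, plus 10 µM Y-27632 for the first day. Change half the medium daily.
3. On day 4, move 10 to 15 EBs into each gelatin-coated well of a six-well plate, in X-VIVO 15 with GlutaMAX, 50 µM mercaptoethanol, 100 ng/mL M-CSF and 25 ng/mL IL-3. Leave them undisturbed for a week to attach, then feed weekly.
4. Collect floating cells weekly once they appear, typically after two to four weeks in human cultures. Mature them for seven days in RPMI with 10% FBS and 100 ng/mL M-CSF.
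5. Confirm identity by cytospin, bead phagocytosis and flow for CD14 and CD18, using clones validated in cat. Then give 100 ng/mL LPS and measure TNF and IL6 by feline qPCR at about four hours.

The main uncertainty is cytokine cross-reactivity. Human M-CSF is active on cat cells, but IL-3 crosses species poorly, so compare feline IL-3 if you can get it. Buy feline interferon gamma for any polarisation work. Ask the vet school for spare cat blood too, since it lets you check your antibodies and gives you monocyte-derived macrophages as a benchmark.

If the EBs fall apart, start from small colony clumps. If they thrive but release nothing by week five, titrate BMP4 and try 3 µM CHIR99021 for the first two days, with OP9 co-culture as your fallback.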